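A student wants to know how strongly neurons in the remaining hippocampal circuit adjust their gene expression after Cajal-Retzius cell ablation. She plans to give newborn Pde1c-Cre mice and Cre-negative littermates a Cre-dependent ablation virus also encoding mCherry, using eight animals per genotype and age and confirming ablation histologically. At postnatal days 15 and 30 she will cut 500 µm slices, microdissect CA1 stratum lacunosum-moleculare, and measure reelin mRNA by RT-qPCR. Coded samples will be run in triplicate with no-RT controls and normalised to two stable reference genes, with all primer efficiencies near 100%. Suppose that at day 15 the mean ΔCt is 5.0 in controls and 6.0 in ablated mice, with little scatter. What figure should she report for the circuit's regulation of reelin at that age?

She should report no figure for regulation, because this measurement cannot supply one. What she can report is that reelin mRNA in the dissected layer is about 50% of the control level at day 15. The ΔΔCt is 6.0 − 5.0 = 1.0, and at near-perfect efficiency one extra cycle means half as much transcript relative to the reference genes.

The difficulty is that Cajal-Retzius cells are themselves a major source of reelin, and many are still present in stratum lacunosum-moleculare at this age. The control samples contain these cells along with reelin-expressing interneurons, whereas the ablated samples have lost most of them. Reelin mRNA will therefore fall even if no surviving neuron changes its expression. The same would apply to any other transcript enriched in the ablated cells.

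This effect is easily large enough to explain the whole result. If Cajal-Retzius cells supplied half the layer's reelin mRNA, their complete removal would give exactly the observed one-cycle shift. If they supplied 70%, the survivors would have had to raise their output from 30 to 50 units, whereas if they supplied 30%, the survivors would have lowered theirs from 70 to 50. The data therefore do not establish even the direction of any adjustment. Stable reference genes correct for the amount of input, but not for the mix of cell types, and the small scatter shows only that the tissue-level decrease is reproducible.

She should describe the halving as consistent with successful ablation. To measure regulation, she needs reelin transcripts per surviving cell, for example by quantitative single-molecule in situ hybridisation with Gad1 to identify interneurons and Trp73 to exclude remaining Cajal-Retzius cells, comparing genotypes at each age with the animal as the unit of analysis.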